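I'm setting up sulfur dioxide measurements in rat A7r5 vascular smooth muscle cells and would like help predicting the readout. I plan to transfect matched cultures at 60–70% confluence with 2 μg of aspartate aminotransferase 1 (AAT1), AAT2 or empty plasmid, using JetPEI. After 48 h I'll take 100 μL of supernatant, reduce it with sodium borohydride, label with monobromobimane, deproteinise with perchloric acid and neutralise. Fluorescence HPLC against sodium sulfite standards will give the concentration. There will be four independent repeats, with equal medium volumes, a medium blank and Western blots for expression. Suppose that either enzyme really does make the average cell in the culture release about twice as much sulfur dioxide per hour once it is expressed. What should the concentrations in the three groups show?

Let's treat the concentration as the medium background plus whatever the cells have released, minus losses. We already have a doubling for the average cell, so transfection efficiency needs no further discount.

Could cell number cancel or mimic that? We would need about half as many cells to hide it, or twice as many to fake it. All groups get the same reagent and DNA load, and from 60–70% confluence they have only about 1.5-fold room to grow. Differences of roughly 10–20% are plausible, which would adjust the ratio without erasing it.

Now we consider timing. If expression takes roughly 12–24 hours and sulfite simply accumulates, we collect 72–84 units against the control's 48, or 1.5–1.75 times as much. If sulfite is oxidised within hours, the concentration instead tracks recent production and the ratio approaches two. Borohydride also recovers sulfite bound to disulfides, so we probably sit between those cases.

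Does anything run out? We expect roughly micromolar product, against around 200 µM cystine in typical medium and normally millimolar labelling reagent, so exhaustion is unlikely. Serum may add background and compress the raw ratio, but our blank handles that if it is the same complete medium, incubated alongside.

We should therefore see AAT1 and AAT2 both above empty plasmid and similar to each other, at roughly 1.5 to 2 times the control after blank subtraction. Raw concentrations will show a somewhat smaller ratio, and the protein yield from the Western lysates will confirm comparable cell numbers.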